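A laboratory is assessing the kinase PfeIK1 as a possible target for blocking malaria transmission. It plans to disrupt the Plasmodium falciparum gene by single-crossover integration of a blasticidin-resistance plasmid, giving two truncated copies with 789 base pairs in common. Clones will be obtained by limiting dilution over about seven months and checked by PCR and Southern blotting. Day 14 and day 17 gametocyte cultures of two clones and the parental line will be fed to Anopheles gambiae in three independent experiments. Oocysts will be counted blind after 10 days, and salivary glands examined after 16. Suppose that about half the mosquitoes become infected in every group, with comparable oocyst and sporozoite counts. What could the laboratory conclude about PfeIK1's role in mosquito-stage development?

Your main concern is that single-crossover disruption is reversible. Recombination between the shared 789 base pairs could excise the plasmid and restore the gene, and there is no blasticidin selection in the mosquito. If PfeIK1 were essential there, only revertants would get through.

However, they would have to be common to match the parent. Excision is normally rare, selection during culture removes parasites that lose the cassette, and your Southern blots and PCR would reveal a large wild-type population. A few drug-free weeks offer little enrichment unless the knockout grows poorly. With only half the mosquitoes infected, the assay is also unlikely to be saturated, so rare revertants should give far fewer oocysts. Comparable counts from two clones across three feeds make this explanation implausible. Genotyping infected midguts or sporozoites would confirm it directly.

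Provided the disruption splits the catalytic domain so that neither copy is functional, you can conclude that PfeIK1 is dispensable for forming infectious gametocytes, oocysts and salivary-gland sporozoites under these conditions. That makes it a poor target for blocking transmission to mosquitoes. A modest fitness contribution remains possible, and you will not have tested whether the sporozoites can infect the liver.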